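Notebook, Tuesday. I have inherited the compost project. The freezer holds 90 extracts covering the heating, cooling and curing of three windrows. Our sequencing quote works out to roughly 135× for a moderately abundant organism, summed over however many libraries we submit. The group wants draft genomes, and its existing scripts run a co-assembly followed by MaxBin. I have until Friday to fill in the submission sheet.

My instinct is to submit everything, since binning relies on abundance contrasts. But 135 divided by 90 is 1.5×, and rarer organisms will sit near zero. Their short contigs would have coverage dominated by sampling noise, which a coverage-based binner handles poorly. So I have to pick the software and the library count together.

If we keep MaxBin, I'll start from 15 extracts at 9×, spanning stages and windrows. I must map each separately to the co-assembly, because merging them would erase the contrasts I paid for.

That could miss organisms that bloom briefly at peak heat. If those matter, I'll submit all 90 and switch to MetaGen, using contigs over 1 kb. It treats each contig's raw counts across samples as multinomial, so zeros are expected and additional samples help.

How sure am I? The support is largely simulated, and other groups' findings vary. Before Friday, I'll divide a mock compost community's 135× among 5, 10, 20, 40 and 80 samples, run both programs, and compare precision, recall and adjusted Rand index.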